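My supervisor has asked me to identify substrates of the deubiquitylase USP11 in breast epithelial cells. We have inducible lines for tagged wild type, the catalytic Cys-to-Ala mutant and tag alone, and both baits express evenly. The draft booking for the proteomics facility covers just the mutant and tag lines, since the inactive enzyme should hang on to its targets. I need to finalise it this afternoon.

I am adding wild type to the booking. Nobody has shown me that this mutant traps, and it could instead fill up with free ubiquitin and miss targets that the normal enzyme binds. Wild type versus tag will be my main search, with mutant versus tag alongside it. Anything passing twofold at a 5% false discovery rate in either stays, even if the mutant never recovers it. Support for the plugging idea is slim, so I will blot a pilot for mutant-specific ubiquitin at 8–17 kDa. Strong bands would put wild-type-only binders first.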